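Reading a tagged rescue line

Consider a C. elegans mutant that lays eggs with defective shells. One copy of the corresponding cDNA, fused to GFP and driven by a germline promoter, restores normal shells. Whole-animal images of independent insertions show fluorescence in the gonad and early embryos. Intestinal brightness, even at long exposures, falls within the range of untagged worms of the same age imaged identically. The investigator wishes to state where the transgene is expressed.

Report germline expression, with product carried into the embryos, and treat the gut glow as autofluorescence. A germline promoter can mislead when the attached gene retains native introns, which may add intestinal expression, possibly through GATA-factor sites. A cDNA has no native introns, so that explanation is excluded and the promoter is the proper starting point for prediction. The usual control, comparison with matched untagged worms, also shows no excess gut signal from any other cause. Neither a motif search nor a rebuilt construct is needed before continuing with the eggshell analysis.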